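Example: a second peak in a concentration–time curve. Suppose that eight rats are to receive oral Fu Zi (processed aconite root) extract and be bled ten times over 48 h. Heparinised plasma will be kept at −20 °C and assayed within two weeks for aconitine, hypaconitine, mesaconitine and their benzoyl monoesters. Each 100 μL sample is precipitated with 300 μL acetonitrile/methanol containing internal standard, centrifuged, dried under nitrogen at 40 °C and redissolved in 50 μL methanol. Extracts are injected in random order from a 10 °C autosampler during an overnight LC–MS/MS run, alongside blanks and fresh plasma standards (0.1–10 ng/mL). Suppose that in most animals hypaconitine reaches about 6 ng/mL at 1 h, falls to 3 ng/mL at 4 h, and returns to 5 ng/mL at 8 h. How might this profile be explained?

Before I interpret the dip, I want to know whether handling could make it, since these diester alkaloids are labile. Heparin does not inhibit plasma esterases, so some hydrolysis could occur on the bench or during thawing, and more slowly at −20 °C. Acetonitrile is fairly benign and removes the enzymes, but methanol can displace the C8 acetate, both during warm drying and overnight in the vial. Nitrogen will not carry off these involatile compounds, although tube walls may adsorb a little, and evaporation from 50 μL could concentrate the extract. The internal standard should correct for that volume change.

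How large would these effects need to be? To create the trough, the 4 h samples would have to lose at least 40% more, proportionally, than the 8 h samples, in most rats. Storage times differ by only hours, all tubes meet the same solvents and surfaces, and random injection scatters autosampler losses across time points. Fresh standards share the extraction losses but would miss freezer losses, so absolute concentrations could read somewhat low, with the shape preserved. Only a badly mishandled 4 h collection would fit, and I see no reason to expect one, particularly as hypaconitine is the most stable of the three diesters. Nor can the monoesters revert to parent in the vial.

I also wonder about repeated bleeding, but a few millilitres spread over 48 h would tend to dilute plasma slightly, and could hardly produce a 67% rebound.

I therefore read the second peak as real, reflecting renewed entry of hypaconitine into blood. The likeliest explanations are a second phase of absorption, from delayed gastric emptying or uptake further down the intestine, and enterohepatic recirculation. The curve alone cannot separate them. A rebound after intravenous dosing that disappears with bile diversion would support recirculation, whereas one confined to oral dosing would favour delayed absorption.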